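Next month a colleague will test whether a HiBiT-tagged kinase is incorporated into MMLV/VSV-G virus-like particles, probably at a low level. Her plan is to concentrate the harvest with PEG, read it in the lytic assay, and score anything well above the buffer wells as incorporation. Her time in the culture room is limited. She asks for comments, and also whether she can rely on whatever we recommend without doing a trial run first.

Her scoring rule needs changing, because these particles, once concentrated, give lytic signal with no tag present. She should produce particles with untagged kinase alongside the tagged ones, about three independent preparations each, and precipitate them identically. She should then read equal volumes beside buffer, undiluted and diluted 10-fold and 100-fold, including her working dilution.

Several things need no trial. The background occurs after PEG precipitation, buffer and unconcentrated medium from untransfected cells miss it, and identically processed untagged particles are the right control even though its source is unknown.

What she cannot take on trust is its share of her kinase signal. The figure of about 1% applies to tagged VSV-G, and for a scarce kinase it could be nearly everything. Nor can she assume that it scales with particle yield.

She can skip a separate pilot, since the controls measure that share within the real experiment. If it is negligible, she proceeds. If it is substantial, she should claim incorporation only for signal clearly beyond the untagged spread, confirmed by immunoblot, and otherwise report the kinase as not detected above untagged background.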